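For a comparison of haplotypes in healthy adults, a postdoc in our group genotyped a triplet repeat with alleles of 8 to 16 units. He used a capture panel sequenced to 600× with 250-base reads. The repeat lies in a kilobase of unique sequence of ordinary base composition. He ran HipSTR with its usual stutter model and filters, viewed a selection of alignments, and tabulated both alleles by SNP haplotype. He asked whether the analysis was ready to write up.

The repeat's unique flanks are the detail that matters, because they let reads across this short tract be placed unambiguously. Short-read sizing becomes unreliable when an allele takes up much of the read and the surrounding sequence is repetitive, as with longer normal alleles inside an Alu in 40× genomes. Only a read or two may then support the long allele, and a heterozygote can be reported as a homozygote. That situation warrants long-read amplicons for every sample.

His design has no such shortage. Spanning reads per allele come to about (depth/2) × (read length − repeat length − both flanks)/read length. His longest allele is 48 bases, so with 20 bases required on each side he can expect 300 × (250 − 48 − 40)/250, or nearly 200 reads. The shortest allele gets only modestly more, leaving both well represented.

HipSTR is suited to these data, and his stutter modeling, filtering and inspection are the appropriate routine checks. He can write up the haplotype comparison from the calls he has, without further sequencing.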